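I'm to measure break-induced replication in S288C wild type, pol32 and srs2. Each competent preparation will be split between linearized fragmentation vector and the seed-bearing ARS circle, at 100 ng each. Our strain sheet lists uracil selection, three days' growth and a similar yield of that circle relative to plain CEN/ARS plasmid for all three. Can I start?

Uneven competence is the obvious worry, but both DNAs go into the same preparation.

What makes me pause is dividing by something that the tested mutations might themselves affect. A reference that sinks in one group raises that group's score and can conceal a defect. This circle can fail altogether in pif1-m2, probably through its telomere seed, and comparisons with that mutant need a seed-free control throughout.

The bias requires the circle to be selectively handicapped in one of my strains. It works in pol32 and srs2, and its yield against the plain plasmid matches wild type. I'll keep it, divide linear colonies by circle colonies after correcting for the fraction plated, and run three independent experiments.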